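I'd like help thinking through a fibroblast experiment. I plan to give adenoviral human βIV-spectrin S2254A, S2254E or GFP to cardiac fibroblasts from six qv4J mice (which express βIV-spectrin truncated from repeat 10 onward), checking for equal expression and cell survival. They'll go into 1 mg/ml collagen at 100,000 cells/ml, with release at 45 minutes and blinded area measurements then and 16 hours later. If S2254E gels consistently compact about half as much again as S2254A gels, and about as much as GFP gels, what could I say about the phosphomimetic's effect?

GFP gives the baseline for qv4J cells, so your result would mean that S2254A reduces compaction by about a third, while S2254E has little or no effect. Equal expression and survival rule out the simplest explanations, and the S2254A response shows that delivered spectrin can act within this assay.

The cells do still make truncated βIV-spectrin, but every arm has the same fragment, and cells from the same mice receive each construct. Its presence alone therefore cannot produce a difference between two proteins that differ at one residue. The fragment also lacks the C-terminal region containing this site, so there is no endogenous version of that serine to blur the comparison.

Analyse the results as paired by mouse, with n = 6, and give a confidence interval for S2254E versus GFP. You could then say that, in qv4J fibroblasts, the phosphomimetic fails to restrain collagen compaction as the non-phosphorylatable form does. It behaves as a loss of that function, consistent with S2254 phosphorylation releasing spectrin's brake on contractility.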